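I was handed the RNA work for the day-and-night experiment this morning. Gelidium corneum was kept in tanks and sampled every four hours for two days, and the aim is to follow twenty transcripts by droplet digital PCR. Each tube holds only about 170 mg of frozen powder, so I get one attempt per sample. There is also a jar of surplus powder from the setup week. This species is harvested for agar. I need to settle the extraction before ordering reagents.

My habit with polysaccharide-rich tissue is CTAB/LiCl, but here that could cost me three quarters or more of the RNA a column would recover. Its advantage is mainly in browns, with their phenolics and alginate. In an agar-producing red, stopping RNases quickly probably matters more, and lengthy precipitation loses material. So I will lyse the frozen powder in guanidine, clear it, add ethanol and purify on ordinary silica columns, which should also improve integrity. I need no specialist kit. The evidence is narrow, so I will try the surplus in triplicate first.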